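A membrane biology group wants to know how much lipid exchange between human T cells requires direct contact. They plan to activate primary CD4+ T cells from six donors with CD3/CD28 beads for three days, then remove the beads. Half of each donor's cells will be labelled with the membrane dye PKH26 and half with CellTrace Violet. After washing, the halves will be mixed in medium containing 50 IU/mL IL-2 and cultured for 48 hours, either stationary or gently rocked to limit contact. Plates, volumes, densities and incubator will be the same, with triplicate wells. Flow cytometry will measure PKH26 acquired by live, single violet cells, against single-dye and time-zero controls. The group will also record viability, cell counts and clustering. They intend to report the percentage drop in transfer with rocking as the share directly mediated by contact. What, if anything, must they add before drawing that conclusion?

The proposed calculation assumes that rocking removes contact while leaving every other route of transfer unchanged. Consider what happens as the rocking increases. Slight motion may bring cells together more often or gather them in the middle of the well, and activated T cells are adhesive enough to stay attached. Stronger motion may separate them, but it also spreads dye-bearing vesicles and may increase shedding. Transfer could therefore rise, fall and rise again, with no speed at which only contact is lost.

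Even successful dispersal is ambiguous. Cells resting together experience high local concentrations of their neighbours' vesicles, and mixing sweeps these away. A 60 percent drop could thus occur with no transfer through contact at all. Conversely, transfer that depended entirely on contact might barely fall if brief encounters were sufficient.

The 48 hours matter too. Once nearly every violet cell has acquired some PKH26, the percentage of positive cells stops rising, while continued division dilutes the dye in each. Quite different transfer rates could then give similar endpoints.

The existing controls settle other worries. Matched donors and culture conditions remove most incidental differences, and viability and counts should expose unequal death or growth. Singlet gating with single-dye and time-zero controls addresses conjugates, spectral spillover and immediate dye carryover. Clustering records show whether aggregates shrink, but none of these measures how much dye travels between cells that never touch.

A porous insert between the populations would estimate that route, with dye intensity read before it plateaus. But would the rocked cells still be in the same state as the stationary ones? Once the beads are gone, clustered T cells continue to signal through adhesion molecules and locally delivered IL-2. Dispersing them for two days could let activation fade, and IL-2 in the medium may not make up for it. Less activated cells might adhere, shed and take up membrane differently, even with unchanged counts and viability.

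The group should therefore add surface staining for CD25 and ICAM-1 at mixing and at 48 hours, comparing intensity on live single cells between rocked and stationary wells within each donor. Labs' results on activation in agitated cultures are mixed, so this is a risk to check in their own plates. If the markers differ, they should report the drop as a combined effect of motion, contact and activation state, and should not call it the share directly mediated by contact.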